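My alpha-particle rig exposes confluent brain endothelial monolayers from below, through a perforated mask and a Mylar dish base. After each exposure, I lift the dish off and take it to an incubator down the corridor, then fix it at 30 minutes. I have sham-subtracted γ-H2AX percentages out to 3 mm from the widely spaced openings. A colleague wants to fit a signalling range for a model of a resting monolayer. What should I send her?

Send her profiles from dishes left warm and motionless on the rig, shutter closed, until fixation. The corridor trip can lower distant damage, probably by diluting messengers that cells use to relay and regenerate the signal. Sham subtraction cannot recover that loss.

Run resting and carried dishes with separate shams, all fixed at 30 minutes. Estimate the bias as resting excess minus carried excess over a preselected band. The evidence is too slight for a standard multiplier, so until you have checked, mark the existing profiles as likely underestimates.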